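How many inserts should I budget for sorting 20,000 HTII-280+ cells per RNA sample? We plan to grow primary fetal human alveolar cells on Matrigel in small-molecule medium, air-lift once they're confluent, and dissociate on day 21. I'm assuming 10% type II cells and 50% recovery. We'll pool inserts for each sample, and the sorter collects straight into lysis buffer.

RNA decay after sorting is what most people would ask about, but collecting into lysis buffer takes care of that.

The weak point is a yield borrowed from one set of conditions and applied to another. If a subpopulation expands late, its final size depends on how long the culture stays in an environment that favours expansion, however full the dish looked earlier.

Your 10% describes submerged cultures at days 7–14. Confluence comes around day 3, when the layer is mainly type I-like and the type II cells have yet to accumulate on it, possibly using it as a niche. Lift then and you'll have fewer, so your budget will probably come up short. I can't give you a correction factor.

Fix the schedule before the insert count. Keep both chambers filled through day 14, because type II cells build up better that way, then lift for seven days to mature the layer while maintaining them. On your assumptions, each sample needs 20,000 / (0.10 × 0.50), or 400,000 cells in total. Run a few pilot inserts on this schedule, measure the HTII-280+ cells actually recovered from each, and divide 20,000 by that yield, rounding up.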